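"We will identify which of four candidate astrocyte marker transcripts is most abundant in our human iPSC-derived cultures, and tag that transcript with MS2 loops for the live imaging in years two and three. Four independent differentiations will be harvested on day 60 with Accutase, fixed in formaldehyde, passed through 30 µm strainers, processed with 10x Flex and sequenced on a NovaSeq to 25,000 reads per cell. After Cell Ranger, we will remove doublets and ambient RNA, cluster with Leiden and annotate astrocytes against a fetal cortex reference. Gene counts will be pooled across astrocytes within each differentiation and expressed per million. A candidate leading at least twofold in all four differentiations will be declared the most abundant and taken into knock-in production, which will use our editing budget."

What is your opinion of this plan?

Your decision rests on comparing different transcripts with one another, so it matters whether a count means the same thing for each gene. Several other worries are manageable. A depth of 25,000 reads per cell should be ample for abundant markers once astrocytes are pooled. Doublet and ambient RNA removal limit contamination from other cells, and a fetal reference is sensible for day 60 cultures. Accutase and straining could lose RNA held in processes, which may disadvantage some candidates, although that is probably the smaller bias here.

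The larger one comes from Flex itself. It counts ligated probe pairs hybridised to fixed RNA, so each gene's signal depends on how many pairs target it, how well they bind and ligate, and whether their sites are accessible and present in the expressed isoforms. These factors largely cancel when you compare one gene across samples, but they do not cancel between genes. Unique molecular identifiers remove amplification duplicates without correcting detection efficiency, and expressing counts per million divides all four candidates by the same number. Dividing by probe number would fix only part of the problem.

Your twofold rule offers little protection, because efficiency differences could plausibly exceed twofold and would recur in every differentiation. A transcript with better probes could win four times out of four while being less abundant than a rival. You might then discover the mistake only after spending the editing budget, or never discover it at all.

I would make one change, which is to base the ranking on single-molecule FISH for all four candidates in intact day 60 cultures before starting the knock-in. Count molecules per identified astrocyte, including processes, with detection efficiency checked using interleaved two-colour probe sets, and apply your twofold rule to those counts. Flex can still establish cell identity and marker specificity. I am confident that Flex alone carries a real risk of misranking the candidates, although its winner may turn out to be correct.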